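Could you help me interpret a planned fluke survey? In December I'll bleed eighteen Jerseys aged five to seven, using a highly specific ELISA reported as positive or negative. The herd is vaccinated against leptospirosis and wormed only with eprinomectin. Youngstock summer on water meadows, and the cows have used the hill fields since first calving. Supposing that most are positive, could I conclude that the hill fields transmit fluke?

With so specific an assay, false positives are unlikely to explain a majority.

The difficulty is that you would be using a present state to locate a past event. If the state can last for years, every place occupied during those years remains a candidate. Your cows began on water meadows, and eprinomectin does nothing to fluke. You could overestimate transmission on the hill and move the milkers while the youngstock go on getting infected.

So no, you couldn't. Although cattle lose most flukes within two years, a few survivors probably keep antibodies going, and this can apparently affect much of an untreated herd. Nobody can yet give you a reliable proportion.

Ask for the numerical S/P% values, and sample before turnout, adding second-season heifers and first-lactation cows. Test the cows' dung too. Old cows with consistently high antibodies, strong coproantigen and several egg shedders among them would suggest reinfection, whereas waning antibodies and few eggs would suggest leftovers from youth. To check, keep some seronegative cows solely on the hill, dry periods included, and see whether they have turned positive by housing.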